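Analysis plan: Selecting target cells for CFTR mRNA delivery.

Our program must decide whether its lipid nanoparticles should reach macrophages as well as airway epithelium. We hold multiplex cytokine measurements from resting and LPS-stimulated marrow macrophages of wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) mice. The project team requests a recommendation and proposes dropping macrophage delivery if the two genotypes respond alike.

The donors carry FABP-hCFTR, a supposedly gut-restricted transgene that macrophages also express. Similar responses could therefore reflect cells already having the CFTR we would deliver, although its activity there is unproven. We will not drop macrophage delivery on these data. We will first repeat the panel in transgene-free nulls and wild-type littermates. Knockout cultures will qualify only if RT-PCR detects neither intact mouse nor human CFTR transcript, and an antibody recognizing both species detects no CFTR protein, with positive controls working. The targeting recommendation will rest on that comparison.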